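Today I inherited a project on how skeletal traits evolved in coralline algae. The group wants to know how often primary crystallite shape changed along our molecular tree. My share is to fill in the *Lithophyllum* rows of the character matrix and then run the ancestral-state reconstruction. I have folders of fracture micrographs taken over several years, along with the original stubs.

I should code these rows from the hypothallus, whether basal or regrown over a conceptacle, and reimage any stub whose folder lacks it. Rhomboids are regular there, whereas perithallial and most epithallial walls look grainy. Pooling all the pictures could turn tissue differences into false evolutionary changes. I will read face-on plates in the outermost layer between filaments, and ask for matching tissue in the other rows.

The pattern is thinly documented and inconsistent across labs, so I will first see whether it holds within our own sequenced vouchers.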